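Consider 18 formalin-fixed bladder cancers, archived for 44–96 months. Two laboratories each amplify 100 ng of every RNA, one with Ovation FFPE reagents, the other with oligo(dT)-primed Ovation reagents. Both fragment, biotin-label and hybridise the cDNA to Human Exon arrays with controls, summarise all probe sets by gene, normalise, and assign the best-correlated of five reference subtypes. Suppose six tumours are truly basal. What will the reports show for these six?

Your two laboratories start with the same RNA, but they won't copy the same parts of it. After four to eight years in paraffin, fragments are roughly 100–200 bases long and poly(A) tails are damaged. The FFPE reagents include random primers, so they recover fragments throughout each transcript. Oligo(dT) recovers mainly the short piece still attached to a tail. Exon array probes span the whole gene, so most will read background in that laboratory, and summarising all probe sets buries the surviving 3′ signal.

An ordinary laboratory shift in brightness would largely normalise away and barely affect correlations. This loss won't cancel, because it varies with each gene's length and probe placement, and the reference profiles don't share it. Normalisation cannot restore sequence that was never copied, yet choosing the best correlation still produces a label, however poor all five fits are.

I expect the FFPE-reagent laboratory to report all or most of the six as basal. The oligo(dT) laboratory will give weakly correlated, unreliable calls, probably assigning several to other subtypes, although some may remain basal. Use the FFPE chemistry in both laboratories, check signal by probe position, and report samples as unclassifiable when detection or correlation is poor.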